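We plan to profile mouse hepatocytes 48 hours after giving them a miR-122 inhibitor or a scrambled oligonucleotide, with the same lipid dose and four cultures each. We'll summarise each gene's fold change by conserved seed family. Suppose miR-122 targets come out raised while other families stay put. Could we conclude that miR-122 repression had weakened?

Transfection stress is the obvious worry, but both arms receive the same delivery treatment. You are also reading a high signal as evidence that a suppressor is missing, which can mislead when "high" means higher than other objects with baselines of their own. Within a single profile, miRNAs with raised targets aren't detectably scarcer than those with unshifted targets. Probably many in both groups are too scarce to repress, and the raised sets' long, GC-poor 3′UTRs may contribute.

That problem requires a comparison between different genes' expression levels. Your fold changes compare each gene with itself, starting from cells in which miR-122 is abundant.

So yes, a selective rise would support relief from miR-122 repression. Test the targets' log fold changes against those of the other expressed predicted targets, and report the shift as reduced miR-122 activity relative to the scrambled control.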